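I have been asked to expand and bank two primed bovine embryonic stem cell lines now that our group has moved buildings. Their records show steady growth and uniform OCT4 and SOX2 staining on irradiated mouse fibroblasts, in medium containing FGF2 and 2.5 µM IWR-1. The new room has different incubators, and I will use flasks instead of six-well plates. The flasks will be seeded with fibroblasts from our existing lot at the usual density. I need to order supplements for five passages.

Does the move give me a reason to reconsider the recipe? IWR-1 is the ingredient whose necessity depends on the surroundings. On vitronectin with FGF2 and Activin A, established bovine cells can hold OCT4 and SOX2 without it for at least four passages, unless WNT is deliberately activated. The likely explanation, though it is only an inference, is that feeders supply the WNT it counters. Labs have had mixed results, so anyone going feeder-free should check their own lines by crossing withdrawal with a CHIR99021 challenge.

But my flasks will contain the same fibroblasts at the same density. Neither a new incubator nor a larger vessel removes their signals. On feeders, I should expect withdrawal to cost me both markers within four to five passages, just when I want to freeze. A four-arm experiment would not change my order. I will use the usual medium.

1. I will total the medium needed for five passages and order FGF2 and IWR-1 accordingly, with enough spare to repeat a thaw.
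2. I will plate the fibroblasts a day ahead, scaling their number to flask area so that the density really does match.
3. I will thaw each line by our standard procedure, with 2.5 µM IWR-1 present from the start and at every feed.
4. I will keep the established split schedule and log counts and colony appearance against the old records.
5. I will stain sister wells for OCT4 and SOX2 after recovery and again before freezing. If staining weakens, I will look first at the incubator settings, feeder quality and supplement stocks.
6. I will run our routine mycoplasma and karyotype checks, freeze the bank and test one vial from each line for recovery.

The bank record will list the feeder lot and the full medium, including IWR-1, so the next person knows how these cells were maintained.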